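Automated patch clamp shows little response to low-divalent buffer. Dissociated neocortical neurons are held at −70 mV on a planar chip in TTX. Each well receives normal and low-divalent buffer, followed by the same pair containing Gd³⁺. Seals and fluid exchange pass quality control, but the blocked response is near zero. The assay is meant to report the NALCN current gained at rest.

A voltage-dependent outward current, also evoked by low divalents and blocked by Gd³⁺, may be cancelling NALCN. Program steps spanning −100 to −50 mV and disable automatic leak correction. For each well, subtract the buffer response with Gd³⁺ from that without it. Reversal well negative of 0 mV indicates overlap. In that case, confirm that current divided by voltage levels out near −100 mV, where overlap appears minimal, and multiply the −100 mV difference by 0.7. Label this approximate, since it undershoots if NALCN loses conductance on hyperpolarization, as it can in cell lines.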